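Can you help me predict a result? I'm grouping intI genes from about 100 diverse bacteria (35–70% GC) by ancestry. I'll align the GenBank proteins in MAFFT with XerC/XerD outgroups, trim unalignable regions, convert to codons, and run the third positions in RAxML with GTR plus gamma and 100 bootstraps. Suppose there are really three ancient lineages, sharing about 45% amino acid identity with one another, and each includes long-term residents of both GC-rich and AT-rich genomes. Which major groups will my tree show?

You might expect three clades matching the ancient lineages, since third positions are often treated as nearly neutral records of ancestry, and the protein alignment keeps the codons in register.

At about 45% amino acid identity, however, synonymous sites will have changed many times over, erasing nearly all their information about deep relationships. What remains strongly patterned is base composition. Long-term resident genes take on their host's mutational bias, most markedly at third positions. Across genomes of 35–70% GC, third-position GC might run from roughly 20% to 90%.

GTR plus gamma allows rates to differ among sites, but assumes one set of equilibrium base frequencies across the tree. It will tend to explain independently acquired GC richness as common descent, and likewise AT richness. Bootstrapping resamples the same bias, so false groups may receive convincing support. XerC and XerD will be saturated too, making the root unreliable.

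Infer the tree from the amino acids, using a fitted model such as LG plus gamma, and compare it with first and second positions or a model allowing composition to vary among branches. Colouring the tips by third-position GC will make the artefact easy to see.

Your proposed tree will most likely divide broadly into GC-rich and AT-rich groups, each mixing members of the three true lineages. Close relatives should still cluster at the tips, but the major groups will chiefly reflect host composition.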